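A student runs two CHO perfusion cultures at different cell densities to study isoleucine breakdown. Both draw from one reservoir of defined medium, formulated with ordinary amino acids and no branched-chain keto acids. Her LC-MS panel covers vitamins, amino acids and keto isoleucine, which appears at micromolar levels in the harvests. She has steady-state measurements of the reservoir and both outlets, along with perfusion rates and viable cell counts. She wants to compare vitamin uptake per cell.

**1. The usual approach applies one inlet value to both cultures, which fails if their feeds differ. When could keto isoleucine cause that?**

It can do so when added to one feed at millimolar levels. At 10 mM, it may remove more than half the riboflavin before the medium meets cells, although that estimate is tentative. Thiamine forms adducts but stays essentially level. Unless riboflavin is measured in each finished medium, its loss gets counted as uptake.

**2. Does that concern apply here?**

It does not. No keto isoleucine was added, and the traces in the harvests come from the cells. Both cultures draw from the reservoir she sampled, so that measurement is the true inlet for each.

**3. How should she calculate uptake?**

She should use q = D × (Cin − Cout)/Xv as usual. Cin is the shared reservoir concentration, while D, Cout and Xv are each culture's perfusion rate, outlet concentration and viable cell density. With the routine allowance for chemical decay in the vessel, she can compare the rates directly.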